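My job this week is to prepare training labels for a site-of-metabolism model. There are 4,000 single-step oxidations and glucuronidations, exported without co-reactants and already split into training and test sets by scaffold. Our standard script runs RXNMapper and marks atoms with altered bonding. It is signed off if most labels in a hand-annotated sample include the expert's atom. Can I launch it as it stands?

Leakage between close analogues is what everyone asks about, and the scaffold split deals with that. I'm less comfortable asking for a correspondence between two sides that don't add up. With the true source of an addition missing, a matcher can recruit something from elsewhere, giving an answer that contains the real change along with imaginary ones.

For us, that would be a drug's own oxygen mapped into the new hydroxyl or glucuronide. The model would learn false sites, and our sign-off would pass them, since the expert's atom could still be in the label.

So it isn't ready. Mappers aren't interchangeable on unbalanced metabolic pairs. RXNMapper falls nearly twenty points short of maximum common substructure (MCS) alignment on exact matches, and produces about triple the partly correct labels, probably through this recruitment of existing atoms. That rests on a single database, and LocalMapper shows no such shortfall.

I'll switch the script to MCS and, for straightforward additions, mark the atom that acquires a neighbour. The sign-off will list exact, partial and neighbour-only matches as three separate fractions. Before training, I'll go through the partial matches for substrate atoms that have ended up inside added groups.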